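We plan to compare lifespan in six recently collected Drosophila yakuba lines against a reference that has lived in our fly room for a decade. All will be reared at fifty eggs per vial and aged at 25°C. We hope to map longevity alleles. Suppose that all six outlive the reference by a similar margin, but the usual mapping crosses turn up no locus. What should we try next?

Best answer: Larval crowding would be many people's first suspect, but your fixed egg count deals with it.

Notice instead that all six comparisons lean on one long-domesticated line. If the yardstick has a fault of its own, everything measured against it shifts together. Bacteriologists see this in group B Streptococcus, where most isolates of one lineage express nanR more strongly than the popular lab strain. That strain is the exception, having no copy of a methylation system that its relatives carry.

Your reference might similarly be short-lived. Inbreeding could do that, but so could an infection, in which case you would be hunting for alleles that don't exist. In D. melanogaster, silent Nora virus infection is frequent, and can probably make even an isogenic line appear to outlive an infected control by 30–60%. Whether that holds in yakuba needs checking.

Before enlarging the crosses, assay all seven lines by RT-qPCR for Nora, and ideally Drosophila A, C and sigma viruses, in flies at least three weeks old. If Nora turns up, bleach embryos from every line, starting with a small trial of 3% for three minutes and two rinses. Supply cultured gut bacteria, and keep untested feces out. Then repeat the survival curves, retesting both the descendants and the aged cohorts, as infection can creep back. A reference that catches up would implicate a removable agent, without proving which. Map only the differences that remain.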